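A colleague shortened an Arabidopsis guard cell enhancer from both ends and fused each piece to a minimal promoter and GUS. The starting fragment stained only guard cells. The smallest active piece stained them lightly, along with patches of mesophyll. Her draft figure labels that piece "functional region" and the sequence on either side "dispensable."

Trimming until staining barely survives is customary, but it shows only what a piece can do alone. That same piece may be silent between mutated flanks, and the mesophyll staining suggests that trimming has already altered its regulation. Before writing "dispensable," she should return to the starting fragment and replace each flank, then both, with unrelated DNA of equal length. She should compare these with matching deletions and the intact enhancer across independent transformants, scoring guard cells and mesophyll separately. If the edits disagree, the figure should report both outcomes.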